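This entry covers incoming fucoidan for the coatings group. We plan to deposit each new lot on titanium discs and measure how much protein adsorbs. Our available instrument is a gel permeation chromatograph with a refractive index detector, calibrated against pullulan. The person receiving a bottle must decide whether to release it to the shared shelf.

Most people would check the elution time first, but size cannot establish identity. By light scattering, one commercial "fucoidan" looks polymeric although mannitol is its only detectable sugar. Whatever our instrument shows, start with composition.

1. Reject lots lacking infrared absorption at 1210–1260 cm⁻¹, because that band marks sulfate.
2. Hydrolyze 10 mg (2 M trifluoroacetic acid, 120 °C, 2 hours) for HPAEC-PAD with a mannitol standard, because glucose-rich powders can pass step 1.
3. Calculate 2.25 × (%S/%C) from combustion analysis to estimate sulfates per sugar.
4. Release only fucose-rich, substantially sulfated lots.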